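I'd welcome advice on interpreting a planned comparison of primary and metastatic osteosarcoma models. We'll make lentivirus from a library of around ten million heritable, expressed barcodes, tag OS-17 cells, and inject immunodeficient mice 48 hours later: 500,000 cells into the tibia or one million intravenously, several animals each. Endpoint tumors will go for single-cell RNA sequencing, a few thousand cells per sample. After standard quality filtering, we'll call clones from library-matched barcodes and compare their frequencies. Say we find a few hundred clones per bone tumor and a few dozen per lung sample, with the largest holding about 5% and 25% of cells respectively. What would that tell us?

I start with what a barcode count measures: the share of recovered cells descended from one tagged founder, provided its barcode is transcribed and captured. That combines survival, establishment and subsequent growth.

Could the labeling create false large clones? With ten million barcodes and at most a million injected cells, some founders will share a tag, but very few of the dozens or hundreds that establish should do so unless the library is severely skewed. Forty-eight hours allows only a division or two, so no clone should enter the mouse anywhere near 5%, let alone 25%.

Could detection make lung look less diverse? A few thousand cells will miss rare clones, and silencing or mouse cell contamination could shrink the usable lung sample further. However, explaining a tenfold gap would require very few barcoded lung cells, which would be obvious in the counts. Random undersampling also would not turn a 5% clone into a 25% clone among even a few hundred cells. I would downsample to equal numbers of barcoded human cells and expect the contrast to survive.

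Then I ask what I would see if no cell were intrinsically better at metastasis. Most intravenously injected cells die, and a few dozen chance survivors starting growth at different times could easily leave one holding a quarter of the sample. Because nearly every founder is uniquely tagged, different animals will share few barcodes, so this design has little power to distinguish luck from heritable fitness.

I would conclude that lung colonization after intravenous injection passes through a tighter clonal bottleneck than tibial growth, with roughly tenfold fewer detected lineages per sample and greater dominance, despite twice the inoculum. Those counts are lower bounds on contributing founders, particularly if only part of a lung is sampled. To test whether the winners were predisposed, I would expand the barcoded pool, split it among mice and look for the same clones winning repeatedly.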